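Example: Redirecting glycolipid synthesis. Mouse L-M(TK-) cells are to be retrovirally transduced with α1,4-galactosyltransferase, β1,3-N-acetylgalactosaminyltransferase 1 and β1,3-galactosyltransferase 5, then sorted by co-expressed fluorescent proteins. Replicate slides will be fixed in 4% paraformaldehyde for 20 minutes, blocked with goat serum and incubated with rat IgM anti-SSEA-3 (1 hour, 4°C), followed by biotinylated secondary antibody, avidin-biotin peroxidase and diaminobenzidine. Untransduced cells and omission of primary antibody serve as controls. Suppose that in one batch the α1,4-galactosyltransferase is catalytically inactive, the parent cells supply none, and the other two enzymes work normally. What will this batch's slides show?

The slides will show no specific brown staining and will resemble the untransduced controls, even though the cells express the fluorescent markers.

SSEA-3 is built in a fixed order. The α1,4-galactosyltransferase converts lactosylceramide to Gb3, the N-acetylgalactosaminyltransferase converts Gb3 to Gb4, and β1,3-galactosyltransferase 5 converts Gb4 to Gb5, the SSEA-3 glycolipid. Without the first activity, the other two enzymes have no globo-series substrate. Sorting selects for expression of the constructs, so an inactive enzyme passes unnoticed.

Could the antibody stain similar sugars on glycoproteins instead? β1,3-galactosyltransferase 5 can modify protein glycans, but it mainly makes type 1 chains there, in which galactose is joined to N-acetylglucosamine. The antibody recognises a different structure, centred on GalNAcβ1-3Galα1-4Gal. Building that sequence on a protein would require the same missing α1,4 linkage, so glycoproteins are very unlikely to supply a signal.

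Any faint colour from endogenous biotin or peroxidase should also appear when the primary antibody is omitted. Supplying an active α1,4-galactosyltransferase should restore SSEA-3 staining.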